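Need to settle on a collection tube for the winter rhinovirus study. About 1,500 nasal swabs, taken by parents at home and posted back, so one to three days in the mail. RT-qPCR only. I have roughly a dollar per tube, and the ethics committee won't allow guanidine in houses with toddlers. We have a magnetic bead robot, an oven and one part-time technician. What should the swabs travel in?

I'd post them dry, using a flocked swab in a sterile screw-cap polypropylene tube. Rhinovirus RNA keeps well for three days that way, there is nothing for toddlers to drink, and the tubes cost well under a dollar.

- Match the tube to the swab's breakpoint, use UN3373 packaging, and warn parents that caps are choking hazards.
- On arrival, add about 1 mL of your bead kit's lysis buffer in the cabinet, vortex and leave for ten minutes. Freeze at −80°C until you have a full plate. You won't need the oven.
- Run RNase P to flag poor swabbing.

Before ordering, compare swabs spiked with weakly positive nasal material, fresh and after five days including a trip through the post. If they lose over two cycles, try 1 mL of saline instead, or of water with 0.4 mg/mL proteinase K to digest nasal RNases. The enzyme keeps about two weeks at room temperature and preserves SARS-CoV-2 RNA for three days, but needs the same postal check for rhinovirus, plus ethics approval.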